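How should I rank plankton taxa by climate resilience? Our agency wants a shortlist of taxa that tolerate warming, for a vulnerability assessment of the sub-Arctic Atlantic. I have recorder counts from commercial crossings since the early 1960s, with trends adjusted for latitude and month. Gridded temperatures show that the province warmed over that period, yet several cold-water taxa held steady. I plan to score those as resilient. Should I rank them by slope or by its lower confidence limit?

Hold off on either ranking. A steady count suggests tolerance only if the water being sampled got warmer. For sub-Arctic recorder data, there may have been no rise at all, because sampling bias can be as large as the province's whole warming signal. Routes edging east or west into colder water could keep finding cold-water taxa while those taxa decline regionally. Latitude and month terms would not protect you, and you could label vulnerable taxa as safe.

Here is how to find out.

1. Decide what area you can speak for. Sub-Arctic provinces can include a lot of ice and water far from shipping, so narrow yours if needed. From one temperature grid, assemble a complete set of cells and months and a subset matching your samples, aggregated and weighted just like the taxon data.

2. Estimate temperature = month effect + a × centered latitude + b × year + error for each set.

3. Ask whether the two year slopes agree, given their intervals. Your shortlist hangs on this. Look at monthly averages too, but treat them separately, since being too cold on average does not imply a wrong trend.

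4. If the slopes part ways, subtract each cell's fixed climatology for that month from the sampled temperatures. Run the model on the climatology values and again on the leftover anomalies. The first slope is purely a product of sampling, and the second estimates local warming. Then chart sampling longitude by year and rerun on cells with consistent coverage. Longitude can matter for temperature even when your taxa show no gradient along it.

5. If you cannot reconcile the slopes, write "stable at sampled locations, warming tolerance undetermined" for those taxa.

Support for this comes from few regions, and the mechanism is unproven. Shelf records can track their provinces well, so let your own comparison decide.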